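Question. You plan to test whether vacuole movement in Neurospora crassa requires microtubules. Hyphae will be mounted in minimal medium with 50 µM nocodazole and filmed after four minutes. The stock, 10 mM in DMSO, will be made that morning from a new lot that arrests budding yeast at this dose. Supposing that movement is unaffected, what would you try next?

Model answer. Spoiled drug is the usual worry, but the stock is fresh and the lot works on yeast.

That success, however, vouches for the dose only in yeast. An input ample for one target can be below another's threshold. Hydrogenase stains illustrate this: dilute hydrogen shows some enzyme complexes on a gel but misses others, probably because they need more gas. Here the microtubules might simply remain, making vacuole movement look independent of them.

Another filamentous fungus, Podospora anserina, can retain bundles at 175 µM and require about 350 µM to lose them immediately. The cause is unknown and laboratories' results conflict, so I would check Neurospora directly. I would remake the stock at 33 mM, cutting DMSO at 350 µM from 3.5% to about 1.1%. I would then view a fluorescent-tubulin strain four minutes after mounting in roughly twofold steps from 30 to 350 µM. Finally, I would rescore vacuoles at the lowest dose that clears bundles, alongside solvent and washout controls.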